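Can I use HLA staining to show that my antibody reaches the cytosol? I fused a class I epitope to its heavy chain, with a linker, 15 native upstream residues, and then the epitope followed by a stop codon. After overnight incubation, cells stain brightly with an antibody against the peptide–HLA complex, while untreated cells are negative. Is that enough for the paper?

You could be reporting delivery that never happened. A fusion ending at the epitope's C-terminal anchor can load surface HLA without entering the cell. Keep your upstream flank and add 13–16 native downstream residues, so that presentation requires a proteasomal cut. Don't skimp, because tails under about seven residues can block presentation after uptake too. These lengths rest on one epitope and platform, so try several. Compare 3 hours at 4 °C with 18 hours at 37 °C, and keep the brightest construct that stains only in the warm.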